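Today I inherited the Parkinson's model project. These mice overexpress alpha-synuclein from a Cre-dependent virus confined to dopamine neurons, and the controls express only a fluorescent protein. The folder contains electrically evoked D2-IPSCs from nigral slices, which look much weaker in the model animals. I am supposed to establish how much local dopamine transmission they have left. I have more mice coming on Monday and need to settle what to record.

I should compare the groups with norepinephrine axons suppressed by UK14,304 in both. Those axons escape our construct and also drive D2 receptors, so raw amplitudes would understate the deficit. Their normally small input might be half of what remains, though I must measure that in this model.

After baseline, I'll give the α2 agonist at 1 µM for about eight minutes, then 1 µM idazoxan to see the current recover and exclude rundown. I'll report 100 × model mean / control mean, both taken in UK14,304, as drug-resistant D2 transmission.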